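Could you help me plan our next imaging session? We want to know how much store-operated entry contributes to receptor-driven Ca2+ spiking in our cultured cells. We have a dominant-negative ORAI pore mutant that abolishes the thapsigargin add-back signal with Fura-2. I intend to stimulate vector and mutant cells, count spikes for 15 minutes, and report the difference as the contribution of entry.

That difference could understate the contribution. A mutant can erase the add-back signal while apparently admitting enough undetected Ca2+ to support spiking. This depends on the cells: ORAI1-E106Q largely stops HSG oscillations but may only partly inhibit those of HEK293.

Add a zero-entry group, using ORAI triple knockout or 5 µM Gd3+. Stimulate all groups in parallel in 2 mM Ca2+, at a dose that makes most controls oscillate. Also apply 5 µM Gd3+ to mutant cells. If their remaining spikes stop, treat the mutant's block as probably incomplete.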